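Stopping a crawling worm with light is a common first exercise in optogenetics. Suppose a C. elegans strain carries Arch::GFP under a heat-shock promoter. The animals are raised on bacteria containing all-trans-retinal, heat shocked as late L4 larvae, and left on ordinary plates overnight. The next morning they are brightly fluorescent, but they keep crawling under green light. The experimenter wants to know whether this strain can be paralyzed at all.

Feed the worms retinal now, for at least 3 hours, and test them again. Arch needs this cofactor, and protein that has already accumulated loads in about that time. A restored response points to missing retinal.

Raising the animals on retinal was not enough. The free supply appears to become insufficient within about 6 hours of withdrawal, while induced Arch takes about 12 hours to become fully effective. The two barely overlap, so expect essentially no paralysis. Neither bright fluorescence nor careful selection helps, because Arch::GFP glows without retinal.

In future, heat shock at 37°C for 30 minutes and recover the worms at 20°C in the dark on bacteria containing 500 µM retinal. Test 12–24 hours later with 550 nm light at 11–16 mW/mm². If ordinary plates are required, transfer at 24 hours, since loaded Arch keeps working for at least another day.

These timings rest on limited behavioral evidence. Check them in your strain by including worms fed retinal throughout and worms never fed it.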